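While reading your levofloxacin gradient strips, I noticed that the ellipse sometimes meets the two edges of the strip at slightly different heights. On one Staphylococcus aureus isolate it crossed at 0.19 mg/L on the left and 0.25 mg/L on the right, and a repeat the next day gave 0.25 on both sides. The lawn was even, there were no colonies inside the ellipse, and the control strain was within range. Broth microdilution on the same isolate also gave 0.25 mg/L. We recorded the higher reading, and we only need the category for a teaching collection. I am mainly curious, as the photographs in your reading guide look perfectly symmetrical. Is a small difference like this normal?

Yes, that is normal. The two readings are neighbouring marks on the scale, only about half a doubling dilution apart, and small differences in how the strip settles on the agar are enough to cause that. Reading guides tend to show the tidiest examples.

Recording the higher value was correct. A reading of 0.19 mg/L is rounded up to 0.25 mg/L for interpretation anyway, and your repeat and microdilution agree, so there is nothing more to test. I would only repeat a strip if its two sides differed by more than one doubling dilution.

For the collection, 0.25 mg/L is "susceptible, increased exposure" (I) under EUCAST and susceptible under CLSI. Put the standard and version on the label, since students may mistake that I for partial resistance when it simply reflects the need for high dosing.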